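When does a treatment also become a change of diet? High doses of ethanol-dissolved auxin, used to destroy tagged proteins in nematodes, support poorer growth of the bacteria that the animals eat. The reason is unknown, but the danger is general: underfeeding gets attributed to the intended manipulation.

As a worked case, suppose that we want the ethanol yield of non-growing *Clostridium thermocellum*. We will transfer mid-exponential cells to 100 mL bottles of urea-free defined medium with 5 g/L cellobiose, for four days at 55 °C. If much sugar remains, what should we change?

Our manipulation likewise alters nutrition, and poorly supplied cells can fail at tasks otherwise within their reach. Growth arrest stands where protein destruction stood, and nitrogen replaces the bacterial food. Without nitrogen, fermentation stalls after roughly 24 hours, half finished, possibly because ammonium activates glycolytic enzymes. We would wrongly judge non-growing cells to be feeble fermenters.

Unlike the worm researcher, we want a shortage, so we must choose a different one. Retain urea and limit sulfur by omitting sodium sulfate and reducing cysteine to 0.01 g/L. Begin measuring once OD has roughly doubled and levelled off. Divide ethanol formed by cellobiose fermented, which is moles consumed minus half the moles of glucose released. Quote rates by interval, as they decay quickly at 55 °C.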